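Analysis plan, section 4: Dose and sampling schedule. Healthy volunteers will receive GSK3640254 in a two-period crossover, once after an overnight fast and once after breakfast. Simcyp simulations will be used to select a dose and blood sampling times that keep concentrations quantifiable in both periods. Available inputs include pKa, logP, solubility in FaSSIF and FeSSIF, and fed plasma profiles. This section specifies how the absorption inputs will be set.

Micelle:water partition coefficients will come from media supplemented with oleic acid and cholesterol. Oleic acid roughly halves this drug's fasted solubility, and standard-media coefficients overpredict fasted exposure and understate the increase with food. A schedule built on them could leave late fasted samples below the quantification limit. The fed profiles cannot reveal this, because either set predicts them similarly.

Why does the overprediction occur? Media lacking oleic acid probably exaggerate how much drug the micelles carry, and a fitting artefact may contribute. The choice of media does not depend on settling this.

Fasted medium will contain 3 mM bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol at pH 6.5. Fed medium will contain 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, respectively, near pH 5. Solubility will be determined after 24 hours at 37 °C.

One neutral and one ionized coefficient will be fitted in SIVA to these two results only, and fitted fasted solubility will be checked against the measurement. Although the fit misses the pH dependence of fed solubility, it predicts fasted exposure better and will govern dose and sampling times.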